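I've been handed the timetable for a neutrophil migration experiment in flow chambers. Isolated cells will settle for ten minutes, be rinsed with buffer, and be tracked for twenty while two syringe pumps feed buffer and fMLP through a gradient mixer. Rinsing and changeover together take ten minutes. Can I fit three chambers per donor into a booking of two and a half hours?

A rinse just before tracking makes me ask what keeps the directional cue alive, since cells lose their bearings if a wash removes whatever renews it. Neutrophils around thrombi slow and stop heading upstream once blood is washed out, probably because attractant production needs incoming platelets. If that applied here, I'd be scheduling three useless movies.

But we have no source that relies on blood. The attractant comes from a syringe, and the mixer rebuilds the gradient throughout the recording.

The rinse stays, and the timetable is simple arithmetic. Each chamber takes forty minutes, so I'll start them at zero, forty and eighty minutes, leaving half an hour for setting up and cleaning.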